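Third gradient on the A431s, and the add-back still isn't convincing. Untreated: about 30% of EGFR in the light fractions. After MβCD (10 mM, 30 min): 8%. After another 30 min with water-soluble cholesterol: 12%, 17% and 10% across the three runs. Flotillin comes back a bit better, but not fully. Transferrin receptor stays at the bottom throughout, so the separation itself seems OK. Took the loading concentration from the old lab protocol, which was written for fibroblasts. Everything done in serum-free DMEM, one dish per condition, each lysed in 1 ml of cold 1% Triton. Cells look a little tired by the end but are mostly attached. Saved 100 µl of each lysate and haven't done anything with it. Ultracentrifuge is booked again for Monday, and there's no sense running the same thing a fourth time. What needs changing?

The loading step is my best bet, since the fibroblast dose may not refill A431s after such a strong depletion. Before Monday, I should assay the saved lysates for cholesterol (Amplex Red, without esterase) and protein (BCA), with matching Triton in the standards. If they were cleared hard enough to pellet insoluble membranes, I'll need fresh whole-cell samples instead.

- If cholesterol per mg protein is still low after add-back, the cells are underloaded. I'll first check whether the protocol's concentration means cholesterol or total powder, because the complex is only about 4 to 5% cholesterol by weight. Then I'll try 0.1, 0.25 and 0.5 mM cholesterol for 30 and 60 minutes at 37°C in a small plate, and take the mildest condition that restores the untreated level.
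- If protein is down in the add-back samples, cell loss has raised the detergent-to-protein ratio, which could solubilise both EGFR and flotillin. The fix is to measure protein from a sister dish and scale the lysis volume, then load equal protein on the gradients.
- If both are normal, the cells probably haven't recovered from the treatment. I'll drop to 5 mM MβCD for 20 to 30 minutes and allow another 30 to 60 minutes after loading. MβCD can activate EGFR without ligand, so the leftover lysate is also worth blotting for total EGFR and, if it contains phosphatase inhibitors, pY1068.

Monday's six tubes can be untreated, depleted, mock add-back in plain DMEM, two add-back conditions, and MβCD preloaded with enough cholesterol to prevent net depletion. All need the same total time without serum, with an aliquot kept for cholesterol. If no condition restores cholesterol in the plate test, I'll postpone the spin.

If cholesterol and flotillin recover but EGFR doesn't, I'll check by surface staining whether the receptor has internalised. The preloaded control then becomes the better specificity test, because it doesn't depend on reversing the damage.

MβCD can also remove phosphatidylcholine and sphingolipids, and added cholesterol may mask their loss. That doesn't happen in every system, so I'll freeze membranes from sister dishes and check both by TLC, per mg protein, if flotillin stays low or before attributing the shift to cholesterol alone.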